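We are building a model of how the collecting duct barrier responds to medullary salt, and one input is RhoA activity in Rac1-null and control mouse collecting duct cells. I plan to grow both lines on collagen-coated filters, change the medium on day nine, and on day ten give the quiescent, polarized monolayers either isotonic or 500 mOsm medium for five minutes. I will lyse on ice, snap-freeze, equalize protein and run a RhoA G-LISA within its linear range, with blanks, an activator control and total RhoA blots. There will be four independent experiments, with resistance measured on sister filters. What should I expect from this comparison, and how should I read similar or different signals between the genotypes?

You should probably expect hypertonicity to raise active RhoA in the controls, since shrinkage can activate it within minutes. The null cells are harder to predict. Losing Rac1's antagonism could raise RhoA activity, but altered junctions and cortical actin could also blunt the response to salt.

Quiescent monolayers may have so little active RhoA that the genotypes look alike at rest. Your acute challenge already addresses that, while the blanks and activator control will help distinguish low activity from a failed assay. Cold lysis and snap-freezing limit GTP hydrolysis, and the total RhoA blots will expose a difference in abundance. A leakier null monolayer is unlikely to dissipate the bulk osmotic step in five minutes, though low resistance on the sister filters would suggest that any RhoA difference could be secondary to altered epithelial organization.

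The medium exchange could itself activate RhoA, through handling or fresh serum if you use it. Your isotonic arm receives the same exchange, so this should not masquerade as a salt effect, and the activator control gives some indication of the room left to respond. That arm is best treated as a handled baseline in your model.

Go ahead as designed, and compare the hypertonic-minus-isotonic change between genotypes, with the four experiments as your replicates. Higher null signals in both media with a similar increment would suggest a raised baseline and a preserved response. A larger or smaller increment would suggest that Rac1 loss alters osmotic responsiveness, provided the nulls are not already near their ceiling. Matching rises would support a shared model input within your uncertainty, whereas no rise in either line would leave Rac1's role in the response unresolved. Any similarity applies to whole-cell RhoA at five minutes, so it still leaves room for differences at junctions or during longer salt exposure.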